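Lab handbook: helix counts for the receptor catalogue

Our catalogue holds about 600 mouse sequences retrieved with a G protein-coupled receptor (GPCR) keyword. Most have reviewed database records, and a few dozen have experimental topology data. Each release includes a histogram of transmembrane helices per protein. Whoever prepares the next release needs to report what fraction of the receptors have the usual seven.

Helix counts usually come from predictors, whose mistakes repeat across similar sequences. Even a high-scoring, profile-based tool can miscount half of a familiar family.

1. Tally the curated annotations first, because keywords admit nonmembers.
2. Test several predictors on our well-characterized receptors in each large subfamily, because general benchmarks say little about one family.
3. Plot curated counts or a consensus constrained by experimental topology, so that one tool's weakness cannot shape the histogram.
4. Repeat the test in our pipeline for each release, because labs report conflicting rankings and the problem may not appear everywhere.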